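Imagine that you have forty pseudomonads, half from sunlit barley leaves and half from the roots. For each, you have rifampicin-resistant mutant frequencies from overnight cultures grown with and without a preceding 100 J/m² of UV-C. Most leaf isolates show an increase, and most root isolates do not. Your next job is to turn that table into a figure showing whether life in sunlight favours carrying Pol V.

That figure might only show who tolerates your lamp. Dead cells leave no mutant descendants, and even a strain with several Pol V operons can die readily. An isolate that looks flat at 100 J/m² may respond tenfold or more at 5.

So first retest both groups at 0, 2, 5, 10, 20 and 100 J/m², counting survivors before regrowth. Compare habitats dose by dose, using median irradiated frequency over median unirradiated frequency. Few strains have been examined this way, so assume no best dose. Claims about Pol V itself need genetic evidence.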